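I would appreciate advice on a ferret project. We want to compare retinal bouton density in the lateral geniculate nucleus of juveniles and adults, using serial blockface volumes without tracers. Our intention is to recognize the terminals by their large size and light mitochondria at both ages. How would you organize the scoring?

I would add a pass for incoming synapses. In the adult mouse nucleus imaged this way, size and pallor cannot confirm a retinal terminal, because interneuron dendritic boutons reach similar volumes and some have light mitochondria. Findings differ by laboratory and may not transfer to ferrets, so check both ages.

Shortlist light boutons of any size, track each through its sections, and note how many receive synapses as well as form them. Subtract those, hold cut-off boutons without visible inputs as unresolved, and base your age comparison on the putatively retinal boutons left.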